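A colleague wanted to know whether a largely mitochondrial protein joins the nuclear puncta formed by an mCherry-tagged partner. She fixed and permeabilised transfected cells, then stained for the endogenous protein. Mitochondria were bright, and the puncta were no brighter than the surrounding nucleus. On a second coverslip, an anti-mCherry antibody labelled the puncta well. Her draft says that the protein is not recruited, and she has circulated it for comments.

The conclusion needs one more control, in which her own anti-target antibody is applied to puncta known to contain the target. An antibody can label a protein in mitochondria, nucleoplasm and even cytoplasmic clumps while missing it in nuclear puncta. The anti-mCherry coverslip shows that one antibody gets in, but leaves open whether the target's epitopes are exposed there.

I recommend the following work.

1. Fuse GFP to the target, retaining the antibody's epitopes. Delete the mitochondrial targeting sequence so that the fusion can reach the nucleus.
2. Express the fusion alone and with the mCherry partner, alongside fresh experimental coverslips and the usual controls.
3. Stain them all with the original anti-target antibody and protocol, using a far-red secondary.
4. Confirm that diffuse or cytoplasmic fusion stains in the cells being measured. Include weak expressers, and choose separate exposures for the much fainter endogenous protein.
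5. Outline puncta using GFP. For both GFP and far-red, calculate enrichment as (punctum intensity − background) / (nearby nucleoplasmic intensity − background).

If the antibody follows GFP enrichment in the partner's puncta, she can write "no detectable enrichment" for the endogenous protein. If GFP is enriched and the antibody is not, the assay is blind there and recruitment is undetermined. She could then change fixation, permeabilisation or antibody and repeat the control, or tag the endogenous gene, although none of these is a proven cure. If the fusion never enters the partner's puncta, the antibody is still unvalidated there.

Finding an overexpressed, truncated fusion in puncta would establish neither endogenous recruitment nor binding. Its purpose is to test detection.

The evidence for this kind of false negative is qualitative and limited to one antibody in one cell line. Its cause and frequency are unknown, which is why she should check her own reagent directly.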